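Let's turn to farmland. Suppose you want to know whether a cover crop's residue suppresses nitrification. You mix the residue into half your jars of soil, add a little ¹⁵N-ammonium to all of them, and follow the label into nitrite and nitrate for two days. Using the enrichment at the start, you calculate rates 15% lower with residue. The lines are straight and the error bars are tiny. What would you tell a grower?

You can't promise suppression yet. Decomposition releases unlabeled ammonium, and if residue speeds that release, nitrifiers working just as fast will make less labeled product. Every replicate jar carries the same error, and the lines barely bend.

So extract ammonium at each sampling, measure its ¹⁵N fraction, and divide the rate of labeled product formation by that fraction's average over time. Do this separately for each treatment, and see whether the gap remains. Without those measurements, call your rates apparent and admit that label dilution could explain the whole difference.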